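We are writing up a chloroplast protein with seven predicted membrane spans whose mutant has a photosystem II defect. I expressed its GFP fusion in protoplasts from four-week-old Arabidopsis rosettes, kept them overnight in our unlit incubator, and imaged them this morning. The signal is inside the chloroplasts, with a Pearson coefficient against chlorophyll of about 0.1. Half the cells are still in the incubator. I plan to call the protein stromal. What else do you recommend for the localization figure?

Hold off on that label until you have seen illuminated cells. In darkness, a thylakoid protein can be imported and then remain in the stroma, however hydrophobic it is. Insertion may need the stronger proton motive force of lit thylakoids, though that explanation is unproven.

Today, put the remaining cells under growth lights for five hours and image again. Give one portion cycloheximide as the light goes on, to test whether protein already made relocates. Support for this shortcut is limited, so build the figure on the following experiment.

1. Grow donors with 12 hours of light and 12 of darkness, reversed so that their day covers your overnight incubation. You will get more healthy protoplasts.
2. Co-transfect the fusion with an inner envelope marker, because a coefficient of 0.1 cannot exclude the envelope. Transfect other cells with a soluble stromal marker.
3. Wash each sample and split it in W5 between a lit plate and a dark plate, both at 22 °C for 12 hours. This is the decisive step. Begin at the plants' growth intensity, as no optimum is known.
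4. Image roughly 16 cells per condition, with spectral unmixing of GFP and chlorophyll if available.
5. Correlate the fusion with both chlorophyll and the envelope marker. Thylakoid proteins should give roughly 0.7 with chlorophyll and stromal proteins about zero. Expect an envelope protein to correlate weakly with chlorophyll and strongly with its marker.

If light brings your fusion onto chlorophyll and leaves the stromal marker distinct, report thylakoid association. The dark panel then illustrates import without onward delivery. Agreement between the plates would let you use either, and that is a real possibility, because the requirement is established for only one overexpressed protein and its truncations. To say that yours is inserted, add a biochemical test such as carbonate extraction.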